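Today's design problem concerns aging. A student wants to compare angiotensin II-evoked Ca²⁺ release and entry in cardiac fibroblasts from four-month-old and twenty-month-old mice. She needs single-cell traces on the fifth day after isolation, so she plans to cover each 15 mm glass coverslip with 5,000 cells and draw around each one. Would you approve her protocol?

I would send it back. At roughly 30 cells/mm², both age groups will probably become myofibroblast-like, blunting release and perhaps erasing entry. Single-cell measurements do not require solitary cells. She should pre-plate for a day, then confine 10,000 cells to a 10 µL drop under 6 mm across. Following one to two hours of humidified attachment, she can add the remaining medium. Later, she measures small regions within touching cells. This keeps local density beyond about 300 cells/mm², a provisional guide that she should verify by varying density in her own cultures.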